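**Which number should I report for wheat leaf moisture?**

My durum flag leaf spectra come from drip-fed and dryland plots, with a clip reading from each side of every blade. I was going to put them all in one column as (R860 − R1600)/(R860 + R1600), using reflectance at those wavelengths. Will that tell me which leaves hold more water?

Your clip collects light shaped by tissue structure as well as water, and the two sides differ. Undersides bounce back more near-infrared and less 1600 nm light, so your index calls them wetter, while the strong water bands favor the top. Anatomy or dry matter probably explains that disagreement.

Before pooling, test each index for side and its interaction with treatment, paired by leaf. If it is biased, stick to one side, or fit PROSPECT for equivalent water thickness. That estimate seems unaffected, but evidence is slim, so test it likewise.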